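Screens on stem cell spheroids aim to find compounds that disturb blood vessel formation. Networks grow even without added growth factors, so omitting these seems harmless. Yet one inhibitor leaves vessel area normal in plain medium and eliminates vessels in supplemented medium. In general, an influence can go undetected when a signal that it works alongside is absent.

Consider a behavioral case.

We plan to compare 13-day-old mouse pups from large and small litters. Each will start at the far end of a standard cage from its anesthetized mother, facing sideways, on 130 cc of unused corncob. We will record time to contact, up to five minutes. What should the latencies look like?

This design also offers one stimulus against a blank background. Litter size stands where the inhibitor stood, and home odor where the growth factors did. The analogy warns of a missed difference, although the way it arises is peculiar to pups: most may freeze, probably because the cage is unfamiliar. Expect latencies bunched at the limit, falsely suggesting weak attraction in both groups.

The mother's scent alone is not enough. Make up the floor from 100 cc of clean corncob and 30 cc of that litter's soiled bedding, evenly combined and renewed between pups. This is a working ratio, not a tested optimum, so confirm in a pilot that most pups reach her.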